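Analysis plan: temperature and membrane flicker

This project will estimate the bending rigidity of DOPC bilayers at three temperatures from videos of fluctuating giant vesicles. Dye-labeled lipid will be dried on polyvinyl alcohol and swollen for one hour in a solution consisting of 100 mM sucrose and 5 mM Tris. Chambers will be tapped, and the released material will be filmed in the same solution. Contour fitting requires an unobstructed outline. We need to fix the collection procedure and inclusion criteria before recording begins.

Collection will proceed by gentle tapping, as proposed. That choice depends on the salt present during growth. Near 150 mM NaCl, vesicles develop as crowded domes joined to the polymer, and tapping dislodges clumps whose outlines touch. Such preparations call for a sparse lipid deposit and release by mild pipetting. Our solution contains only dilute Tris and sucrose, which is uncharged, so we expect separate, closed spheres that come off individually.

Before collection, the operator will focus on the film and then a few micrometers higher as a routine check of growth. Samples will be moved with a cut tip into viewing chambers exposed to 3 mg/ml beta-casein for five minutes, which keeps vesicles from rupturing on the glass.

Eligibility will be judged after transfer. We will include single, visibly fluctuating vesicles of about 10–100 µm that lack internal tubules and adhering debris, and we will log the reason for every exclusion. Each accepted vesicle will contribute one rigidity estimate, and estimates will be summarized by temperature and by independent preparation.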